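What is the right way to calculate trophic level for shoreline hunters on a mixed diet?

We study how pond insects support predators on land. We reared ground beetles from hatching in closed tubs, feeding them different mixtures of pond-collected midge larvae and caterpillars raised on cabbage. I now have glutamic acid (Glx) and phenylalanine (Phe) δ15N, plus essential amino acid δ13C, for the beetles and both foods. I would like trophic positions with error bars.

The standard equation with a mixed baseline will do the job.

The shoreline hunters that need different handling are spiders. Their own step seems to add only about 1.9‰ to Glx−Phe, compared with the typical 7.6‰, so they are underestimated by around 0.75 unless that step is separated out. You have beetles raised on midges and caterpillars. Neither the consumer nor its food is a spider, so that adjustment has no place here.

1. Estimate f, the fraction of protein originating in algae, for each beetle from its essential amino acid δ13C. Don't simply use the proportion of midges offered. Pond midges may live partly on fallen leaves, and that share counts as terrestrial. Take care here, because an error of 0.1 in f costs about 0.15 of a level.

2. Work out the producers' Glx−Phe difference as β = 3.4f − 8.4(1 − f). The terrestrial value suits C3 plants such as cabbage.

3. Calculate each beetle's trophic position as 1 + (δ15N_Glx − δ15N_Phe − β) / 7.64.

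4. Repeat for the two foods, each with its own f. Let the midges fall where they fall, since microbial steps can lift detritus feeders to about 3. Forcing them to 2 would remove a real part of the chain.

5. Get error bars by recalculating many times with randomly drawn inputs. Use your own uncertainties for f and the isotope measurements, and standard deviations of 0.6‰ for enrichment, 0.9‰ for the algal baseline and 1.6‰ for the plant baseline.

6. Compare each treatment's beetles with the average position of their foods, weighted by the protein each supplied. The beetles should be roughly one level higher. If they aren't, start by rechecking f and what they actually ate.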